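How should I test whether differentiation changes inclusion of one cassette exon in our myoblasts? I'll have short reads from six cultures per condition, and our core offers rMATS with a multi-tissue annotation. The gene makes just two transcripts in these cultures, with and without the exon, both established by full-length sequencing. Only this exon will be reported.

The reference will offer candidates that your sample lacks, and such candidates can appear to change, probably by borrowing reads from real relatives. Unexpressed isoforms can thereby lengthen an rMATS list with nonexistent events alongside real ones, even at a strict P cutoff. That is why discoveries need both paths verified.

Your output may well contain such events, but none can answer your question for you. You chose one event beforehand, and both of its paths are known to exist.

Use the core's standard run. Find your exon by its coordinates and those of its flanking exons, then report the junction counts, inclusion difference and P value for that row.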